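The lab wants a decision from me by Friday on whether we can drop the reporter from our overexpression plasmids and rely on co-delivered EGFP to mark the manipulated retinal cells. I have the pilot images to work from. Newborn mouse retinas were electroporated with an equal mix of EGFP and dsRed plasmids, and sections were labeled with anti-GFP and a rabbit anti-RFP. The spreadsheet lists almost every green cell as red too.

I'll recommend keeping the reporter until an EGFP-only retina has gone through that same staining and imaging and come out red-negative. The decision rests on green cells really expressing the second plasmid, yet a rabbit anti-RFP can sometimes label EGFP itself. We'd then see near-total overlap however poor co-delivery was, and dsRed-only cells would still look properly red-only. Expecting high overlap from electroporation doesn't distinguish these explanations. The problem is only sparsely documented, so our antibody may well pass. If it fails, I'll base my advice on native dsRed in unstained sections.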